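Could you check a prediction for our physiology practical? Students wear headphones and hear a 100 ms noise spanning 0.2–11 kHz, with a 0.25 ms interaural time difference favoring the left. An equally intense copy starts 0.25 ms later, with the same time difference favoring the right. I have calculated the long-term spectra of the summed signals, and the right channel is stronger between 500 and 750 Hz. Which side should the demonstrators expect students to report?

The usual approach is to choose the ear that is stronger near 500–750 Hz, and its weakness is that this region may not represent the whole spectrum. At delays long enough for level differences to alternate across frequency, they give little net pull. The leading noise then wins, plausibly because listeners emphasize timing while within-band envelopes rise.

Your delay, however, equals your interaural time difference, so there is no alternation and your reading holds.

With delay D and time difference T, the left ear's gain at frequency f is 2|cos(πf(D+T))|, and the right ear's is 2|cos(πf(D−T))|. Since D and T are both 0.25 ms, the copies coincide in the right ear, giving a gain of 2 everywhere. The left ear can match that gain but never exceed it. The formulas put the right ear ahead by about 3 dB at 500 Hz and 8 dB at 750 Hz.

Go ahead with the spectra you have, and tell the demonstrators to expect mostly reports of the right, the side of the later copy.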